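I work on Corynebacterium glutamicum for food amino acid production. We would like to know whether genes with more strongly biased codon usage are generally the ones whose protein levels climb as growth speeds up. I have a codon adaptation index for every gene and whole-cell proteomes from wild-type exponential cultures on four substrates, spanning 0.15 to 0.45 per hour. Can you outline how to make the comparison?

The usual route is to correlate codon bias with slopes from the experiment at hand, but four-point slopes absorb so much error and substrate-specific regulation that even their signs are doubtful. The overall relationship could vanish or turn around.

Search instead for all steady-state, wild-type proteomes of this species that span a twofold or wider growth range. Convert them to copy fractions and regress each protein's log fraction on growth rate within each source, using three conditions at minimum. Pooling the raw values would confuse laboratory differences with growth. For proteins in most sources, average the slopes k by their standard errors as Σ(k/SE²)/Σ(1/SE²), and confirm that tiny accidental errors are not deciding the average. Correlate this with codon bias, reporting each source's correlation too.

Published data may be scarce for your organism, and with few sources the gain is uncertain. To check, sample conditions randomly about 100 times at each of several sizes and rebuild the average. If the association is still growing when all are included, you probably need more conditions.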